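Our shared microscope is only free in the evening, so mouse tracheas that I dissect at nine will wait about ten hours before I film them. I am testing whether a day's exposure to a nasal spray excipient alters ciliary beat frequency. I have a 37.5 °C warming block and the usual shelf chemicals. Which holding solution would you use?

Use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, from dissection through filming, and hold it at 37.5 °C. Fresh mouse trachea keeps beating in this for 12 hours without added calcium, magnesium or buffer. Saline or glucose-free PBS would let it slow or stop.

Expect frequency to rise by roughly a third on its own, so compare exposed tissue with untreated tissue from the same mouse, held equally long. Evidence for this bath is limited, so check pH, viability and bead flow in a ten-hour trial run first.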